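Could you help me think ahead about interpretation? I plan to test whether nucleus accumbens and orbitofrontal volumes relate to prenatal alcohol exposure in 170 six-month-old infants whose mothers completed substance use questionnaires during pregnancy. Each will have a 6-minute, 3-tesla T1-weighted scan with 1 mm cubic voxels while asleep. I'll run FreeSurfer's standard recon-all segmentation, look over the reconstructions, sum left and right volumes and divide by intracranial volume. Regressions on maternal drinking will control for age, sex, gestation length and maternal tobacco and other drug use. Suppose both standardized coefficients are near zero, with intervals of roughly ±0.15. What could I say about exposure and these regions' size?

Let's start with what FreeSurfer sees. It places boundaries using T1 intensity and an adult atlas, expecting white matter to be clearly brighter than grey. At six months, myelination is partway through reversing the newborn contrast, and the two tissues look nearly alike, especially in late-myelinating frontal regions. Orbitofrontal volume depends on that very boundary. The accumbens is only a few hundred voxels per side, with indistinct borders even in adults.

So we may get plausible numbers that mostly reflect the atlas, head size and local myelination. Looking over reconstructions catches gross failures, but cannot verify a boundary that is barely visible. Dividing by intracranial volume, itself estimated through adult-template registration, won't repair this.

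How much would it matter? If measured volumes correlated with true ones at an illustrative 0.4, a real coefficient of 0.3 would shrink to about 0.12, inside our interval. Errors that severe are plausible at this age. If the labels carried no individual anatomy at all, we would expect coefficients near zero and intervals of about ±0.15, since that width follows from having 170 infants.

We could therefore say only that reported drinking was not associated with these FreeSurfer outputs. We could not conclude that the regions are unaffected, or exclude a moderate effect. Before scanning, we should add a T2-weighted sequence, choose a pipeline built for this age, such as iBEAT or BIBSNet, and check both regions against expert tracings in a subset. Good agreement would make a null result informative.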